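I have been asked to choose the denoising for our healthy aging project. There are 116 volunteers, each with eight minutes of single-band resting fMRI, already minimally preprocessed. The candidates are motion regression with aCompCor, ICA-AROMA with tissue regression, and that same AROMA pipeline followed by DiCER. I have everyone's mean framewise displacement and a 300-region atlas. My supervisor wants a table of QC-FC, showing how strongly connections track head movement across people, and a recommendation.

ICA starts from a random guess, so AROMA removes different components when given the same scan twice. Those differences survive at cohort level, and DiCER magnifies them because it learns from the residuals. At our sample size, signed mean QC-FC could move by around a tenth and even change sign. One run per candidate won't settle anything close. Fixing the seed would only preserve an arbitrary draw, and bootstrapping volunteers within that draw would miss the spread.

Here is what I need to do.

1. I'll freeze the volunteer list, minimal preprocessing, atlas and each candidate's settings.
2. I'll run AROMA ten times per person with different logged seeds, checking that caching or a default seed hasn't produced identical decompositions.
3. I'll take each repetition through tissue regression, DiCER where used, filtering and connectivity, estimating all regressors afresh. This is where the computing time must go. The aCompCor candidate is deterministic and needs one pass.
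4. For each repetition, I'll correlate every edge with mean displacement, then take the signed mean and, since signs cancel, the median absolute value. Averaging connectivity first would test a different pipeline.
5. I'll tabulate each summary's mean, minimum and maximum. With standard deviation s over K repetitions, I'll add runs until s/√K is small beside the gap between candidates. Anyone running it once still faces the whole spread.
6. Where a rival lands inside a range, I'll call the ranking run-dependent. A paired participant bootstrap of the run-averaged difference will give sampling uncertainty.

Before recommending anything, I'll try one to five DiCER iterations. For every repetition, I'll check the rank correlation of QC-FC with inter-regional distance and a measure of preserved signal, since tighter QC-FC can conceal damage elsewhere. Later aging analyses get repeated too. Evidence on the spread's size is limited, so I'll rely on our own ranges.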